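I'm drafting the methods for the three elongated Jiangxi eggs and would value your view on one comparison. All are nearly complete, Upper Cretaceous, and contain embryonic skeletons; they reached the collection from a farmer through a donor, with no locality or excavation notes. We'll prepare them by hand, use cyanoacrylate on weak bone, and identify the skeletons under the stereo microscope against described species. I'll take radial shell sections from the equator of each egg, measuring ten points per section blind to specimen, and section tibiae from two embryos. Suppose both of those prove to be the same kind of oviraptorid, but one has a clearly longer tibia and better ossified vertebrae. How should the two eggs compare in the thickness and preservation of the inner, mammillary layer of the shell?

I start from the embryo's need for calcium. It draws this from the inside of the shell, dissolving the tips of the mammillae as its skeleton mineralises, so greater ossification should go with greater erosion.

With no excavation record, I wonder whether bones and shell could have been assembled for sale. That would void the comparison, but faking an embryo within continuous matrix inside a nearly complete egg is difficult, and hand preparation should expose joins or filler. I think it unlikely.

The eggs could also come from different mothers or burial settings. Differences in starting thickness could rival the amount resorbed, so I would trust the condition of the mammillae more than total shell thickness. Groundwater can etch them too, but enough to reverse the comparison should leave signs such as recrystallisation or corrosion elsewhere in the section.

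I expect the egg with the longer tibia and better ossified vertebrae to have a thinner, more eroded mammillary layer, with blunted, cratered or missing tips, while the younger embryo's egg retains more complete cones. I would measure the mammillary and continuous layers separately, and describe that difference as consistent with embryonic resorption, since two eggs cannot establish a rate.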